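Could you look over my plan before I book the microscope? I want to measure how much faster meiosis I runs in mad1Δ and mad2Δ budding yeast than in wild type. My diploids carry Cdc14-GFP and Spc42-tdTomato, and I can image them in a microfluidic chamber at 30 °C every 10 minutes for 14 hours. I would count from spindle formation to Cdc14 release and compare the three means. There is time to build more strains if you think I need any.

Your endpoint is Cdc14 release, and mad1Δ and mad2Δ are the very mutants in which it often comes before kinetochores split at metaphase I. You could call anaphase early in both while calling it correctly in wild type, exaggerating the difference. Use bulk Rec8 loss instead.

1. Build each genotype with Rec8-GFP and Mtw1-tdTomato, leaving Cdc14 untagged. Spc42 would do for metaphase alone, but starting at spindle formation may miss the mutants' slower passage from prophase exit to metaphase.

2. Add mad3Δ, which shortens metaphase similarly without reversing the order of events. It has its own defect in chromosome association with the spindle, but effects it does not share should not be credited to checkpoint loss.

3. Take pilot movies of every genotype. Confirm that Rec8 loss accompanies poleward separation, calibrate your intensity threshold against that movement, and settle on one rule.

4. In each cell, record t0 when the dispersed kinetochores recluster and t1 when the cluster divides in two.

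5. Record t2 at the first frame in which most Rec8 disappears abruptly and stays gone. The pericentromeric pool lasts until meiosis II, so waiting for a blank nucleus would make you late.

6. Report t1 − t0 and t2 − t1 beside t2 − t0. Expect a longer first interval and a shorter metaphase, which offset each other in the total.

7. If you also want Cdc14 timing, pair Cdc14-GFP with Mtw1-tdTomato in companion strains and plot release time minus t1 for each cell. Retain negative values, since dropping them removes the affected mutants.

The reversal could reflect early release, late splitting or both, and its mechanism is unsettled. There is also no established offset for converting release times into Rec8 times. Estimate that gap in your own strains, using splitting as the shared landmark.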